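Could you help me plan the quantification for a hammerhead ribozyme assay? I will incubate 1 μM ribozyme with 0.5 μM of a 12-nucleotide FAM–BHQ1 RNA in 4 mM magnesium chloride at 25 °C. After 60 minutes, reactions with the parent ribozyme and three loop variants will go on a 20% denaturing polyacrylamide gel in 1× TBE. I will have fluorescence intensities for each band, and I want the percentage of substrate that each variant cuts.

First measure how bright the product is relative to the intact probe in your own gel. Despite its quencher, an intact 12-nucleotide FAM–BHQ1 RNA can be a little over half as bright as its product under these conditions. If you assumed sevenfold quenching, a half-cleaved sample would read about 20%. With no correction, it would read about 60%.

1. Include no-enzyme and inactive-ribozyme controls. Assign the intact and product bands by comparing mobilities with the active reaction, since a bright band may well be uncut RNA.
2. Run a time course of the parent ribozyme in reaction buffer, stopping aliquots from time zero until cleavage levels off.
3. Load equal amounts of probe from the time course and the variant reactions. Scan the gel unstained, avoid saturation and subtract background.
4. Calculate the brightness factor, f, as the final product intensity divided by the starting intact intensity. If intact probe remains at the plateau, divide by the drop in intact intensity instead. This follows from mass balance, provided detection is linear.
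5. For each variant, calculate fraction cleaved = P/(P + f × S), where P is the product intensity and S is the intact intensity. Multiply by 100 for a percentage.
6. Confirm that P + f × S stays roughly constant across equally loaded lanes. If it drifts, look at loading, background and detector range.

A factor a little below two would be unsurprising, but that figure comes from one probe and gel recipe, so use your own. The correction is workable, though it has not been shown to beat other approaches.

Electrophoresis might chemically modify BHQ1, or the gel might extend the RNA and separate dye from quencher. Neither explanation is established, and the procedure is the same for both. Reserve lanes for the time course and report all four ribozymes using the factor it gives.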